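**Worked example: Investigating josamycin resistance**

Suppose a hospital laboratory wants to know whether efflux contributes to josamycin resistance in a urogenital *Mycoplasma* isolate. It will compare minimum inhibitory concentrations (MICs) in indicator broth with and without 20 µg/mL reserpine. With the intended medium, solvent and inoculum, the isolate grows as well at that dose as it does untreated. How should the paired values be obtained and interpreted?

Such comparisons can mislead when the added inhibitor preparation suppresses growth unaided. That happens at 20 µg/mL in the ATCC 25934 lineage of *M. hyopneumoniae*, for which 5 µg/mL is used instead. This isolate, however, grows normally under the exact assay conditions, so the conventional dose stands.

Run both series with equal solvent and the usual reserpine-only, solvent-only and untreated controls. Once these turn together, divide the MIC without reserpine by the MIC with it. Keep 20 µg/mL, and read a reproducible reduction of at least fourfold as suggesting efflux.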